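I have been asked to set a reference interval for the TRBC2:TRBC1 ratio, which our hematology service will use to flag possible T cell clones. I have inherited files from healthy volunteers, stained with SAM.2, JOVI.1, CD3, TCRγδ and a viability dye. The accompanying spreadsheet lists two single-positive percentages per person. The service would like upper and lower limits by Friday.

Ordinarily I would take percentiles of the ratios, but that assumes both antibodies find all their cells. SAM.2 can miss dim TRBC2+ cells, sometimes a third or more, and unevenly across people. That would lower and distort my interval. Rescaling the columns to total 100% leaves every ratio unchanged.

Experience with this clone differs between laboratories, so I need our raw plots first. Among live, single CD3+TCRγδ− lymphocytes, I want two distinct clusters, at most about 3% double negatives, and a TRBC2+ percentage within a few points of the TRBC1-negative percentage. A median near 1.6 is insufficient evidence.

If the stain fails, I will try JX1.1 or KFNM, validate the pairing and rerun the volunteers. Meanwhile, healthy files with two clean TRBC1 peaks can give a provisional, inferred %TRBC2: 100 × TRBC1-negative αβ cells / all αβ cells.

The final interval must come from the validated dual stain that patients will receive. Their tumors may lack both chains, and TRBC1 alone can show spurious dim subsets even without cancer.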